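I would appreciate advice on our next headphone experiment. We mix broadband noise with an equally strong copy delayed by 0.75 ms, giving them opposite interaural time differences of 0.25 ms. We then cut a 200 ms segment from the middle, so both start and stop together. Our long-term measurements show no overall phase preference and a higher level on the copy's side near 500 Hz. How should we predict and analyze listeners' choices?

Expect mostly lead-side choices, even with the onset difference removed.

Start by plotting the lead-side gain, 2|cos(πf(D+T))|, against the other ear's gain, 2|cos(πf(D−T))|, across all frequencies f. Here D is 0.00075 s and T is 0.00025 s. The stronger ear alternates, so 500 Hz is misleading. A consistent pull toward the copy would arise if D equaled T.

Next, recover the timing fluctuations that averaging hides. Pass each ear's mixture through 0.2–1.5 kHz gammatone filters and take Hilbert envelopes and phases. Divide interaural phase by 2πf for momentary time differences. Standardize each envelope's slope to z, calculate 1/(1+exp(−z)), and multiply across ears. Pool the weighted time-difference histograms across bands and about 100 noises. They should lean toward the lead, whose timing tends to prevail during rises, while unweighted histograms should center near zero.

Finally, repeat with independent noises, for which weighting should produce no shift. Subtract listeners' responses to those from their responses to copies to estimate the overlap's contribution. This behavioral check matters because the weighting mechanism remains unproven.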